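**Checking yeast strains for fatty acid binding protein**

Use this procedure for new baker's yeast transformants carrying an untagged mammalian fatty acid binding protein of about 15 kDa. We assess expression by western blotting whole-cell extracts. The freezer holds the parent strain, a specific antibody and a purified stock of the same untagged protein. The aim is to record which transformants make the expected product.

1. Prepare parent and transformant extracts alike, with equal cell equivalents, so their backgrounds match.
2. For the first gel, mix purified protein into parent extract before adding sample buffer, matching the expected band intensity. Lysate can slow small proteins, making pure standards misleading.
3. Run pure protein, spiked parent, transformant and plain parent together. Evidence for slowing comes from one bacterial protein, so the first two lanes test it here.
4. Accept bands aligned with the spiked lane and absent from plain parent, because that comparison accounts for the extract.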